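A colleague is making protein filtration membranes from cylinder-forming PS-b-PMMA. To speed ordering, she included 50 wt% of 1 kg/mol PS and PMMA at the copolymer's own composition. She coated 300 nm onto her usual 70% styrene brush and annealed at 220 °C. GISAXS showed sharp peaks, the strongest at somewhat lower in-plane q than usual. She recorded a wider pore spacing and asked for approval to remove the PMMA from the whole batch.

Hold the batch, because these cylinders probably lie flat and would give no through-pores. Her brush stands neat cylinders upright, but abundant short chains are thought to seek the substrate, favoring continuous coverage by PS and its homopolymer. Faster ordering does not imply vertical domains. She should follow the primary peak q* from low loading and see whether her strong peak sits near (√3/2)q*, where horizontal cylinders mimic 15% swelling. Since this expectation rests on limited evidence, she should also image a fractured edge before etching.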